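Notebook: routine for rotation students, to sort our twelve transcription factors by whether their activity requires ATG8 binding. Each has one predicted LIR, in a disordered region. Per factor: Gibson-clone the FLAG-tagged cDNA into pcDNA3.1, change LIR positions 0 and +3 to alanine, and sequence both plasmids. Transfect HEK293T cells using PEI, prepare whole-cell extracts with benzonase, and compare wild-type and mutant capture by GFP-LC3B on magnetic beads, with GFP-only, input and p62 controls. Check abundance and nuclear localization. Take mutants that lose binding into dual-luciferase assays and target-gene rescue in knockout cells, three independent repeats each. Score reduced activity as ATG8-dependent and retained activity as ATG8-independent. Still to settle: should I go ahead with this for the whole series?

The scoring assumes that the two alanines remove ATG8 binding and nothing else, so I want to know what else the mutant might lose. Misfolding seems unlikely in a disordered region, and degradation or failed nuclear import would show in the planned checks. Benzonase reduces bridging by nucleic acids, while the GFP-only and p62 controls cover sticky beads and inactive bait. A lost coactivator contact remains possible, so I would regard dependent calls as provisional.

But have I established the first half of the assumption, that ATG8 binding is gone? The beads carry only LC3B, whereas the activity assays take place in cells with up to six related proteins that may substitute for one another. Their LIR preferences differ, and residues beside the core can contribute to binding. Removing the two anchors may be enough for many motifs, yet for others it could abolish LC3B capture and spare another paralog. That mutant could stay fully active through ATG8, and a student would record it as ATG8-independent. I cannot say how often this would happen, and repeats would only reproduce it.

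I would revise before starting. I would run the pull-downs with all three LC3 and all three GABARAP proteins, and make a second mutant in parallel, deleting roughly positions −1 to +8 to remove flanking contacts too. Normal activity would count as independence only for a mutant that loses every paralog its wild type binds.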